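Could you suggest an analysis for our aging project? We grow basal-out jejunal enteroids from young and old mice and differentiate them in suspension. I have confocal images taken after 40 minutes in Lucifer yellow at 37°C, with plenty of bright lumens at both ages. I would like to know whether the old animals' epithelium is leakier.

Bright lumens can arise when apical pumps, probably BCRP, move dye inward and healthy junctions trap it, so measure retention instead of brightness. The evidence is sparse, human and inconsistent across labs, so first check that your control lumens become brighter than the bath.

If so, preload with 100 µM dye for about 30 minutes at 37°C. Follow the lumen-to-bath ratio, divided by its post-loading value, for 90 minutes with calcium present. Then apply EDTA exceeding the divalent cations for 30 minutes. Compare ages by the fraction of loaded enteroids that hold their signal until EDTA releases it.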